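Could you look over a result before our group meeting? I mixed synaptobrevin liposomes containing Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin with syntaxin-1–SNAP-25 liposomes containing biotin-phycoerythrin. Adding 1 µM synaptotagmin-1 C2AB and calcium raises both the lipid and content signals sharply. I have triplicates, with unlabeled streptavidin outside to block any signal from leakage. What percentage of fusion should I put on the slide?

Hold off on a percentage. With C2AB, both signals can depend strongly on which liposomes carry which probes, and neither triplicates nor external streptavidin will reveal that. Prepare the reverse pair, putting the lipid dyes and Cy5-streptavidin in the syntaxin-1–SNAP-25 liposomes and biotin-phycoerythrin in the synaptobrevin liposomes. Match lipid concentration, protein incorporation, size and probe spectra, then run both pairs together across independent preparations. Show each orientation separately. If they differ beyond preparation variability, neither value, nor their average, can be quoted as the extent of fusion.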